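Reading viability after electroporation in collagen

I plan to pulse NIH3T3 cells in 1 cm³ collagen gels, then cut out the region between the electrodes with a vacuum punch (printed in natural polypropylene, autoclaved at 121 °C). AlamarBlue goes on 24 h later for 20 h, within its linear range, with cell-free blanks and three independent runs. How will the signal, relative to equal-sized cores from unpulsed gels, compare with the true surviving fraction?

The blank-corrected ratio should be a good approximation of the surviving fraction. If about 40% of the cells in the cored region survive, expect roughly 40% of the unpulsed signal.

AlamarBlue reduction scales with the number of metabolically active cells within its linear range, and equal-sized cores start with about the same number of cells. Waiting 24 h gives reversibly permeabilised cells time to recover and lethally injured cells time to die, while the blanks remove background from the dye and gel.

Could the printed punch itself harm the cells? It would have to release something toxic enough to reach much of the core during a brief cut. Unpigmented polypropylene is an inert material routinely autoclaved for culture work, and it touches only the outer surface for seconds. Control cores are cut with it too, so any small loss at the edge largely cancels in the ratio.

Divide the blank-corrected pulsed signal by the blank-corrected unpulsed signal within each run, then report the mean and spread of the three ratios.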